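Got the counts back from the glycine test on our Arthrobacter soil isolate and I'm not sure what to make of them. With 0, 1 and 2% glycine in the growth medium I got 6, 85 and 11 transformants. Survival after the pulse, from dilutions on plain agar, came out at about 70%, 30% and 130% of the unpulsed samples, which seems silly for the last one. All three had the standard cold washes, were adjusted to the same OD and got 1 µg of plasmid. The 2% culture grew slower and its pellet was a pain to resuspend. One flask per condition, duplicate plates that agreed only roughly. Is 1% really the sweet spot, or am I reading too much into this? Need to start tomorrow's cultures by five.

Use 1% tomorrow. It's your best bet, though one flask per condition can't establish an optimum. A 14-fold gain over no glycine is probably more than plating noise.

The 130% most likely reflects clumping. Clumps count as single colonies and break up unevenly during handling, which fits your stubborn pellet and rough duplicates. It also makes OD matching unreliable, so the 2% result is the shakiest.

By five, start two independent flasks at 1% and one without glycine, adding 0.5% and 1.5% if you have room. Harvest at the same OD, resuspend gently but completely, and check for clumps under the microscope. Cold washes can clump some soil actinomycetes, though yours may differ, so if the 1% cells clump too, compare washing half at room temperature, chilling just before the pulse. Dilute the survival samples with 0.05% Tween 80. If you only need transformants, restreak and confirm some of those 85 and skip further optimising.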